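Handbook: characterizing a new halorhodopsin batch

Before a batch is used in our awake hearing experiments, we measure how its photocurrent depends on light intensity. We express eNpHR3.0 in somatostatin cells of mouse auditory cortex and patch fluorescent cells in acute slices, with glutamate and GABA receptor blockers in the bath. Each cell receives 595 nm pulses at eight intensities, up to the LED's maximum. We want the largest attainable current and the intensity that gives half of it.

1. Run the full intensity series, because the fit needs points near saturation. Strong interneuron suppression is a concern in awake cortex, where unchecked recurrent excitation may abolish sensory responses and leave lasting bursts. In these slices, synaptic transmission is blocked, so that loop cannot operate.
2. Hold every cell at the same voltage and allow recovery between pulses, because photocurrent depends on voltage and recent illumination.
3. Monitor access resistance as usual, since a deteriorating recording distorts the curve.
4. Subtract the holding current and fit I = Imax × P/(P + K), where P is intensity. Imax estimates the maximum current, and K is the half-maximal intensity.
5. Label these as slice values, because they do not set the dose for an awake animal. There, start dim and stop at the first clear rise in spontaneous firing. The risk of lasting disruption is unquantified and labs' results are mixed, so check those animals by comparing light-off activity before and after exposure.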